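This method validates otolith ages for fish born during the bomb radiocarbon decline. A borrowed Δ14C reference can lie above what local fish record, however tightly it fits its own data. Otoliths of north Caribbean red hind, a shallow reef grouper, mostly read below a coral series from near an east Puerto Rico river, although freshwater can lower Δ14C. They also read below Gulf of Mexico otoliths and south Florida coral. The Florida gap is about 5‰ in the 1990s, so matching that reference implies ages about two years too young. For cores matching any decline reference:

Estimated age − true age ≈ −(reference Δ14C − local known-age Δ14C) / |slope|.

The Florida and Gulf offsets probably reflect regional differences in seawater. The east Puerto Rico offset might come from sampling one colony in selected years, or that coral might faithfully record locally higher Δ14C.

Measure the offset using about 8 to 10 local known-age samples spanning your fishes' birth years, combining age-0 otoliths with edges of archived adult otoliths, each dated to the midpoint of its formation. Divide their mean residual from the borrowed reference, and its confidence limits, by the absolute slope to express it in years, and look for a trend over time.

One way to sample edges is to mill about 0.2 mm deep along the ridges beside the sulcus. To build a local series, extend this sampling, regress Δ14C on formation date and calculate 95% prediction intervals. Before applying it to another species, check that its known-age juveniles fall within those intervals.

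One way to test ages is to date each core as capture year − zone count + spawning time as a fraction of the year + half the years the core spans. Compare summed squared residuals from the reference with ages unshifted and shifted by one, two and three years each way. A minimum at zero supports the ages, though a near tie leaves a one-year bias possible.

A regional otolith series supports ages up to roughly 15 to 20 years in shallow north Caribbean red hind, white grunt and mutton snapper. Elsewhere, measure the offset afresh. Estuarine, deep or upwelling-influenced nurseries can differ in Δ14C, so confirm that juveniles inhabit the water your reference represents.

A coral reference can be suitable: southwest Puerto Rico coral broadly agrees with the region's otoliths, though its prediction interval is about twice as wide. Keep a borrowed reference if your measured offset is within about a year and shows no trend. Otherwise, try a local known-age series first.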